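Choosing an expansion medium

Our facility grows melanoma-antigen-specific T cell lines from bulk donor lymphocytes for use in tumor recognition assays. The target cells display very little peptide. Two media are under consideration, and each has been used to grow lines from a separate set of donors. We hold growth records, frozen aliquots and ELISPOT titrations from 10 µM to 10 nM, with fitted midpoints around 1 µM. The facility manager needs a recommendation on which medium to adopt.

1. Do not choose from the midpoints alone. They describe most responders, whereas recognition of scarce peptide may depend on a few sensitive clones that one medium loses.
2. Thaw lines of matched expansion and verify similar specific-cell frequencies, because both affect the comparison.
3. Test 10,000, 3,000, 1,000, 300, 100, 30, 10, 1, 0.1 and 0.01 nM peptide. The last three doses matter most, since sensitive clones form a tail there. Go lower if responses persist.
4. Start with duplicate wells of 30,000 cells and several blanks without peptide, because the tail may be only a few percent of maximum.
5. Record the last dilution in an unbroken run of unsubtracted counts reaching twice background, with about five extra spots. Fix this rule beforehand to prevent bias.
6. Compare media by Mann–Whitney test, which lets lines positive throughout share a rank.
7. Compare backgrounds and normalize each curve to its top, because a larger response can mimic greater sensitivity.
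8. Favor a medium whose advantage survives normalization and repetition. Confirm it on tumor cells, since support for this endpoint is thin and neither medium may yield a tail.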